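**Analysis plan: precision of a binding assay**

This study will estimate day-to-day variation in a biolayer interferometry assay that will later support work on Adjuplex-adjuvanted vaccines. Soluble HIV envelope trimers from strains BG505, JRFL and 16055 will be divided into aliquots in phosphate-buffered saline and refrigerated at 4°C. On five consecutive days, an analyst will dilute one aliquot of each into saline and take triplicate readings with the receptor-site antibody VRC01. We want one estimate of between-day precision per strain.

Most analysts would begin by treating the aliquots as identical and attributing differences between days to the assay. That is the right analysis here.

It would fail if the protein were deteriorating during the study. This happens when BG505 is held at 37°C with 20% Adjuplex, where antibody binding to the apex and receptor site becomes undetectable within three days. JRFL and 16055 also decline fairly quickly when warmed in Adjuplex or in the saponin adjuvant ISCOMATRIX. Under those conditions, antigen loss would inflate the apparent imprecision.

Our aliquots will contain no adjuvant and will remain at 4°C. All three trimers keep for a week in cold phosphate-buffered saline, which covers the five days. The assay's later use has no bearing on these samples.

For each strain, we will fit a one-way analysis of variance with day as a random factor. Between-day variance will equal (between-day mean square − within-day mean square) / 3, with negative estimates set to zero. We will divide its square root by the overall mean and report that percentage, using the protein as supplied.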